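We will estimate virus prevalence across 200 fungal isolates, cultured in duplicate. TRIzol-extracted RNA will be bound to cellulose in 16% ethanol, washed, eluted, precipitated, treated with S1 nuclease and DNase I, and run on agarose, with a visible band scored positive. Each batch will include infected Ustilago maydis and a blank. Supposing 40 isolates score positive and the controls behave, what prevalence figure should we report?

Let's start with what earns a band. Cellulose enriches double-stranded RNA, and the nucleases remove leftover DNA and single-stranded RNA, so our 40 positives are credible. But we need roughly several nanograms in one band to see it, after losses in binding, washing and precipitation.

Could enough infections fall below that to matter? Quite easily. Fungal virus titres vary by orders of magnitude, and many single-stranded RNA viruses accumulate little duplex, while DNA viruses escape altogether. Our Ustilago control carries abundant double-stranded RNA, so it shows that extraction worked without testing sensitivity near the limit. Duplicate cultures will tend to miss the same faint infections. If just 20 of our 160 negatives were infected, a plausible number, prevalence would be 30%, beyond our sampling uncertainty.

So we report that 20% of isolates (40 of 200, 95% confidence interval about 15 to 26%) had gel-detectable double-stranded RNA, and present that as a minimum estimate of virus prevalence. The true figure is probably higher. To learn how much higher, we sequence rRNA-depleted RNA from a random subset of negatives and confirm hits by RT-PCR, checking that they are absent from genomic DNA. RNA virus prevalence is then about 20% plus 0.8 times the percentage of those negatives found infected.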